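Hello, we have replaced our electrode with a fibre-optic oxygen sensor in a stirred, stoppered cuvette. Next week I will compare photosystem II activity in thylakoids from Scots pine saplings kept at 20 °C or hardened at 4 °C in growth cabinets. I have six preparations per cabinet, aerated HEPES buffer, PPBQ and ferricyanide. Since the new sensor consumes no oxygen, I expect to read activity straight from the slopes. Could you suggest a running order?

Purge each cuvette to zero oxygen with nitrogen, add the thylakoids in darkness, and keep purging until zero returns. Then stop the gas, seal without bubbles, illuminate promptly and take the early slope as a net rate. Alternate between cabinets.

Your sensor still reports production minus consumption. Pine thylakoids take up oxygen in the light despite both acceptors, particularly after hardening, so aerated buffer would exaggerate the cold effect and could even give falling traces. Support for purging is limited and comes from electrodes, so include matched aerated aliquots to check it.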